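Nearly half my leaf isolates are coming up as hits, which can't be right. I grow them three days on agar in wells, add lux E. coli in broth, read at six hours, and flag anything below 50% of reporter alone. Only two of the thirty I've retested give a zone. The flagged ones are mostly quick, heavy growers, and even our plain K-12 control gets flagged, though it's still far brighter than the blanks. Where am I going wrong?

You're most likely measuring competition. After three days, heavy growers have depleted the agar and go on consuming nutrients and the oxygen that luciferase needs. Your K-12 shows that a non-producer can cross your cutoff, so reporter alone is the wrong baseline and 50% is too lenient. Read later and require light to fall to background, since competitors usually only dim the reporter while strong producers extinguish it.

Start by reanalysing the data you have. Plot the raw values on a log scale, set the cutoff at the blank mean plus four blank standard deviations, and see where your two zone-formers and 28 negatives fall. Six hours may be too early for producers to reach it, so don't discard any yet.

Next run, put several blanks and K-12 wells, those two positives and an antibiotic control on every plate. Add the reporter in fresh, rich broth with 50 to 100 mM MOPS at pH 7, since pH shifts can also dim it. Incubate humidified and read at 24 hours, then at 48 for slower producers. Check that the cutoff separates your positives from K-12. It will miss weak producers, but raising it mostly adds false hits. Light that rebounds after a brief shake points to oxygen shortage, while pH paper on a few dim wells will reveal a pH problem.

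If the groups still overlap, test filtered, neutralised supernatants mixed equally with double-strength broth, or put agar plugs on a reporter lawn for isolates that produce only on solid medium. Keep confirming by zones, and expect only a small fraction to be active against E. coli.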